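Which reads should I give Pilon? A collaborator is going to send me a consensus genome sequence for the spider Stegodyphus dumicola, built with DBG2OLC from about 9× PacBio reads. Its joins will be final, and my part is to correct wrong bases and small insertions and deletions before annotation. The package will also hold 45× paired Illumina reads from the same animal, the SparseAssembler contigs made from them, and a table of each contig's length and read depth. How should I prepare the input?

Most people would trim the Illumina reads, map everything that passes quality control and hand the alignments to Pilon. That is the right approach for your job.

The table of lengths and depths matters at an earlier stage. DBG2OLC uses contigs, the sequences assembled from short reads, as anchors to find overlaps between long reads. In this spider, at about 9× PacBio coverage, filtering those contigs by depth and length gives a longer, more contiguous assembly, even though most of them are discarded. Anyone building that assembly should apply both filters.

You, however, will receive a sequence whose joins are final. Pilon works from reads aligned directly to that sequence and uses no anchors, so the choice of anchor contigs has no bearing on its input. Restricting the reads to those matching selected contigs would only take evidence away from regions that need correcting.

1. Remove adapters and low-quality ends from the Illumina reads, for example with fastp. Keep all the reads that pass.
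2. Index your collaborator's consensus with `bwa index`, and align the read pairs to the whole sequence with `bwa mem`.
3. Sort and index the alignments with `samtools sort` and `samtools index`.
4. Run Pilon with `--genome consensus.fasta --frags reads.bam --fix snps,indels --changes`. These options confine it to the small corrections you were asked for and write out a list of the edits. If memory is tight, use `--targets` to process the sequences in batches, then combine the outputs.
5. For a second round, index the corrected sequence and map the same full read set afresh, since insertions and deletions will have shifted the coordinates. Stop when a further round makes few changes.

Leave the contigs and their table in the archive, polish with every quality-passed read, and send the corrected genome on for annotation.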